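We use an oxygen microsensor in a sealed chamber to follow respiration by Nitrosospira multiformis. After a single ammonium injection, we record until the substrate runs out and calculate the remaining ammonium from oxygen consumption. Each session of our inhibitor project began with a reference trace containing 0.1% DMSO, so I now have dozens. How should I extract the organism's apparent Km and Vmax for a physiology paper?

The natural first move is to convert those reference traces into rate curves and fit them. They would probably fit well, but they describe cells exposed to solvent. DMSO at 0.1% can cut both apparent constants by approximately a tenth to a third while sparing growth, and N. multiformis looks more responsive than Nitrosomonas europaea. Low-substrate rates barely move and the plateau sinks, so nothing looks abnormal. Measuring oxygen offers no protection, because the change is in the cells' activity. Experience elsewhere is mixed, so establish what happens in your chamber.

1. Set the existing estimates aside as specific to DMSO and likely to be low.

2. Grow about four independent cultures, wash them, and split each into solvent-free and 0.1% DMSO portions. Add 0.05% and 0.2% portions if you want the dose dependence.

3. Record each pair in parallel chambers, or back to back in alternating order with thorough rinsing. Start with saturating ammonium and ensure oxygen never becomes limiting. If one injection cannot meet both conditions, use separate initial-rate runs.

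4. Keep pH and temperature fixed, and specify the substrate basis of Km. To convert total ammonium to free ammonia, multiply by 1/(1 + 10^(pKa − pH)), taking pKa as about 9.25 at 25 °C.

5. Fit v = Vmax × S/(Km + S) to each curve. Divide each DMSO estimate by its solvent-free partner, treating Km and Vmax individually because Vmax/Km may stay constant.

6. Take logs of the ratios, compute mean ± t × SD/√n, and exponentiate. For four pairs, t = 3.18 gives 95% limits. Bring back the old traces only if both intervals are contained in a preset tolerance. Failing to find a significant difference is not enough.

7. Publish the solvent-free means with confidence intervals across cultures. Those intervals express precision only, so state the measured solvent shift as well.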